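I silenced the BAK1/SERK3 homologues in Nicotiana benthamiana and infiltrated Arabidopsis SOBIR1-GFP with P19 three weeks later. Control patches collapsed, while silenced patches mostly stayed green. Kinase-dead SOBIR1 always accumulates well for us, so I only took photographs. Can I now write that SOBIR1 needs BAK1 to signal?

Your only evidence of accumulation comes from kinase-dead SOBIR1. Inactivation raises SOBIR1 levels, whereas BAK1 silencing lowers them, so those green patches may simply lack receptor. Check by immunoprecipitating from equal total protein at about 40 hours.

Then co-express SOBIR1 in unsilenced leaves with a neutral control, wild-type BAK1 or untagged dominant-negative BAK1 (D416N or C408Y), matching receptor levels. Divide the immunoprecipitated receptor's Pro-Q Diamond signal by its Sypro Ruby signal. Make your claim if the variants reduce both this ratio and cell death relative to wild-type BAK1.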